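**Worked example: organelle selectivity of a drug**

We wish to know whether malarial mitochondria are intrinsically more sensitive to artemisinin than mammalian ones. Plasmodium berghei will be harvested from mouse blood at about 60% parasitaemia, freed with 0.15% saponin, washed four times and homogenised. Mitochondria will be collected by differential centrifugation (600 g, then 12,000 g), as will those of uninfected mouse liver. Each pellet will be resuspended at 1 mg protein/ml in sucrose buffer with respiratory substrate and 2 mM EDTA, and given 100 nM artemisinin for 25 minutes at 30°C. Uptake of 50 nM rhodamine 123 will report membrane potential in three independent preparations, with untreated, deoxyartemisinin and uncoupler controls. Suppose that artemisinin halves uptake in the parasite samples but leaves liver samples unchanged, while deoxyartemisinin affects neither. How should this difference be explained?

The parasite pellet comes from cells that digest haemoglobin. Crude differential centrifugation will carry haemozoin, food vacuole fragments and associated haem along with their mitochondria, whereas the liver pellet has no comparable load. This matters because reduced haem cleaves artemisinin's peroxide, generating radicals that damage nearby membranes.

The precautions do not remove this difference. Washing leaves material inside the parasites, the slow spin removes only some pigment, and EDTA cannot strip iron from haem. Very little haem would be needed to activate 100 nM drug. Deoxyartemisinin lacks the peroxide, so it would be inactive whether activation occurred within mitochondria or in contaminants.

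The result therefore shows peroxide-dependent depolarisation in the parasite preparation, but does not establish intrinsically more sensitive mitochondria. To separate the explanations, purify the mitochondria on a density gradient, measure residual haem and haemozoin, and add the pigment fraction to liver mitochondria. If sensitivity follows that fraction, contamination explains the difference. If it stays with clean parasite mitochondria, intrinsic selectivity is supported.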